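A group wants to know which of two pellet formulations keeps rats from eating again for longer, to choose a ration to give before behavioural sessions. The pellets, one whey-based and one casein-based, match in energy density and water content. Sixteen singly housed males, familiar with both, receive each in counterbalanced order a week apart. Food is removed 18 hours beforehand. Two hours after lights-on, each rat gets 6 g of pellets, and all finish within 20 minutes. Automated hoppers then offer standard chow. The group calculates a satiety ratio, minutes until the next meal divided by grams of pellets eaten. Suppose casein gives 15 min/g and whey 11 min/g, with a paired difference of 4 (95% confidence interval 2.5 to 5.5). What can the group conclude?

Let us turn the ratio back into time. Every rat ate 6 g, so 15 min/g means 90 minutes until the next meal, and 11 min/g means 66 minutes. The paired difference is 24 minutes, with a confidence interval from 15 to 33.

Ratios can mislead when the denominator varies, since a rat that eats less may score higher without waiting any longer. Here the denominator is fixed, so the ratio is simply the waiting time rescaled. Matching energy density and water content also means that equal weights delivered equal calories and water.

Could the procedure favour one pellet? Each rat is its own control, order is counterbalanced, and a week should remove any lingering effect of a single meal. Familiarity makes novelty an unlikely explanation, and single housing removes competition at the hopper. Everyone finished within 20 minutes, which argues against strong aversion and leaves little room for eating speed to explain the whole gap.

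The fast and the time of day deserve a thought. Eighteen hours without food could make rats so hungry that they eat chow immediately after either ration, hiding any difference. But they waited over an hour on average, so that did not happen. Rats also tend to rest in the light phase, which may lengthen both intervals, but the timing was the same for both pellets. These conditions could affect the size of the advantage without having created a biased comparison.

Slower stomach emptying with casein is a plausible explanation, although this experiment does not test it. The group does not need a mechanism to choose between two formulations.

They can conclude that the casein pellets delay the next meal by about 24 minutes relative to whey in these male rats, and they should choose casein. The one precaution is to keep the fast, ration size and time of day similar in the behavioural sessions. Under those conditions, I am quite confident in the choice.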